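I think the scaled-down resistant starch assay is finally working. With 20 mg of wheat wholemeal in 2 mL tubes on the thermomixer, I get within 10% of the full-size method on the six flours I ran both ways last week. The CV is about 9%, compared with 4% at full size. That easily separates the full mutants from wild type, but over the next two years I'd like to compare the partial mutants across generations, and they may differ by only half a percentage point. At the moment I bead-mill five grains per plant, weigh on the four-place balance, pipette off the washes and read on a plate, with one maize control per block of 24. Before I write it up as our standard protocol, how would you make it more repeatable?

I'd tackle sampling and pellet loss first, as they are the likeliest sources of extra scatter.

1. Mill 20 to 30 grains per plant where possible, fixing the load, beads, time and frequency. Five grains represent a plant poorly, especially if it's segregating, and grind affects resistance.
2. Use a five-place balance if available and control static. Four places can contribute around 1% at 20 mg, so this is a smaller gain.
3. Spin consistently and leave a small, fixed volume above the pellet at each wash. Add a wash to compensate for glucose carryover.
4. Check that the flour stays suspended overnight, use a heated lid, and disperse the pellet completely in the alkali.
5. Read in triplicate wells, with glucose standards on every plate.
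6. Add duplicate partial-mutant wheat controls to each block, and wild-type and full-mutant wholemeals to each run, from batches aliquoted and frozen to last two years.
7. Reserve and record one pancreatic α-amylase lot for the project. Changing lots can shift wholemeal by more than your half point while the maize control holds steady. Flours can shift unequally, so if you must switch, overlap lots on your wheat controls over several runs, and reassay retained samples together unless the new-to-old ratios agree.

Before writing up, mill three grain portions from one plant and digest each in duplicate on three days. That shows whether sampling, digestion or day dominates.

At 3% resistant starch, a 9% CV means about five independent measurements per line to detect half a point, before biological variation, so replicate plants and randomise them across blocks. Grow wild type each generation, save grain to assay generations side by side, and confirm close calls at full size. Check any fold difference with a second enzyme lot before claiming it.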